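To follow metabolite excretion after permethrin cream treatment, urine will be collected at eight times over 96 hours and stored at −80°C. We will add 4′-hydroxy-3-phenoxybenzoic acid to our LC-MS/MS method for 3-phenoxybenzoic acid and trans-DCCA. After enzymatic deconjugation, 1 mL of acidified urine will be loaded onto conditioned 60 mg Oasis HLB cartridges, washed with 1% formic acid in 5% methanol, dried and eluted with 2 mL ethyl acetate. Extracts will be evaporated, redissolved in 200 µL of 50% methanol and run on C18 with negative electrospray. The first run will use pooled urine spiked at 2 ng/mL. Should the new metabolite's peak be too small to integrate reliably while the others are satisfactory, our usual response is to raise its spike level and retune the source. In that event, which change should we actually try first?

With full recovery, our fivefold concentration would give 10 ng/mL in the vial, normally a comfortable level for an aromatic acid in negative electrospray. Assuming we have set its transition with a standard, a tiny peak suggests loss or suppression. Raising the spike would hide either, and our late samples may need that sensitivity.

Let's follow the compound through. Incomplete deconjugation cannot explain losing a spike of the free metabolite, and frozen storage does not affect a fresh spike. In acidified urine it is largely neutral, with two aromatic rings to hold it on HLB, so an acidic 5% methanol wash should not remove it. It is unlikely to evaporate, and should redissolve in 50% methanol.

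Getting off the cartridge is less certain. It sits on a dried polymer whose pyrrolidone groups accept hydrogen bonds strongly, and unlike the other two analytes it has a phenolic hydroxyl as well as a carboxyl group to donate them. We then offer it just 2 mL of ethyl acetate, which cannot donate hydrogen bonds and competes poorly for those sites. The other acids could elute while much of this one stays behind, so their good peaks would not clear the extraction. Methanol should disrupt that binding better.

The serious alternative is suppression, because this more polar metabolite leaves C18 earlier, potentially among more urinary interferences. Methanol could worsen that by giving a dirtier extract. We can distinguish the two cheaply by spiking one aliquot before extraction and another afterward. A good peak only from the later spike means loss during preparation, while two poor peaks point toward suppression or detection.

Incomplete elution is our best explanation, with moderate confidence. We should first replace the ethyl acetate with methanol, keeping the spike at 2 ng/mL and the source unchanged, and run those paired spikes with both solvents to see whether recovery really improves.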